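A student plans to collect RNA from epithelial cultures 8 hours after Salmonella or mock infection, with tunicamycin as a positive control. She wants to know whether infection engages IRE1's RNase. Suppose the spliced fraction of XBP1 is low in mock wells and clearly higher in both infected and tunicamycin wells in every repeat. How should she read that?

The telling detail is that splicing rises. Making spliced XBP1 requires cleavage by IRE1 followed by ligation. Extra product therefore implies that cleavage occurred, whereas unchanged product cannot establish that IRE1 is idle.

It follows that only a flat reading needs a separate phosphorylation measurement. Such readings can conceal IRE1 signalling to JNK in Salmonella-infected epithelial cells, although findings vary between labs and should be checked locally. Her comparison with mock shows that the assay is detecting a response. She should read it as usual and conclude that IRE1's RNase is active.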